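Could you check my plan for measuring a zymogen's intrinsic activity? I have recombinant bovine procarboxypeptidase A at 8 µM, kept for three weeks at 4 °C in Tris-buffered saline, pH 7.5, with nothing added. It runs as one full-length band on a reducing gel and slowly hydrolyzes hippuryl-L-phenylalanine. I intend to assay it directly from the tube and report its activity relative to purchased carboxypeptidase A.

The usual approach is to assay the stored precursor and divide its specific activity by that of the mature enzyme. Its flaw appears when the mature enzyme can activate its own precursor, because active molecules then accumulate in storage and pass for intrinsic activity. Human urokinase appears to do this even as the plasmin-resistant K158E mutant. That protein calls for storage in 10 mM benzamidine, with size exclusion just before each assay.

Your protein, however, is procarboxypeptidase A. Activating it requires internal cleavage by an endopeptidase such as trypsin. Mature carboxypeptidase A removes residues from C termini and cannot make that cut. Your plan is therefore sound, and you need neither a storage inhibitor nor a column to remove one.

1. Spin down an aliquot and measure its protein concentration. Do the same for the dissolved mature enzyme.
2. Equilibrate the substrate in assay buffer at 25 °C. Use identical buffer and substrate concentrations for both proteins, and leave out chelators, since catalysis requires zinc.
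3. Record a substrate-only blank at 254 nm.
4. Add precursor directly from the stock and record the initial linear slope in triplicate. Repeat at a second protein concentration to confirm that the rate scales with it.
5. Measure the mature enzyme in the same way, diluted enough to give a linear trace.
6. Subtract the blank and calculate relative activity as (precursor rate / precursor concentration) / (mature rate / mature concentration), using molar concentrations.
7. Report the ratio with its uncertainty and the substrate concentration, since the two forms may have different KM values. If the precursor signal falls within the scatter of the blank, give an upper limit.

Include your gel as the routine record of purity, and go ahead with the stock you have.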